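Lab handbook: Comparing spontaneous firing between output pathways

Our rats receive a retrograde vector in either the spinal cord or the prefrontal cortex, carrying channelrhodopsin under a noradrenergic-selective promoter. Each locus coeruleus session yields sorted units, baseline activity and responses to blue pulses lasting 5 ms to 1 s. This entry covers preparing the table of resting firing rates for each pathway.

1. Confirm that expression is exclusively noradrenergic. Activating these cells appears to inhibit untransduced neighbours, making indirect excitation unlikely.
2. Include units whose firing consistently rises during 1 s pulses versus the preceding second, with matching waveforms. Weak photocurrents need time to reach threshold.
3. Never require short-pulse locking, because each pathway would lose roughly a third to a half of its light-excited cells.
4. Check some slow responders by antidromic collision before averaging rates. The supporting evidence is thin and other labs' results are mixed, so this may not hold here.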